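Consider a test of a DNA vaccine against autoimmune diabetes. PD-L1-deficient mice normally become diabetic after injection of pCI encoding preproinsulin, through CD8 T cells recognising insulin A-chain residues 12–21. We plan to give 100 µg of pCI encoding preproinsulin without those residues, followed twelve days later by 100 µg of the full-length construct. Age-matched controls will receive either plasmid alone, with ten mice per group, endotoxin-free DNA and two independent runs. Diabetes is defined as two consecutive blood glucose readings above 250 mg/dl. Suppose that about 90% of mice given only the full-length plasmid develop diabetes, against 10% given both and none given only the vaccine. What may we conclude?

With twenty mice per group overall, I am comparing about eighteen diabetic animals with two, so the effect is large. My question is whether any earlier plasmid would have blunted the challenge.

A 100 µg dose delivers roughly ten trillion copies and stimulates innate DNA sensors, whose cytokines can reduce expression. But that burst lasts hours to a few days, against a twelve-day gap. Naked DNA has no capsid to attract neutralising antibodies, and repeat doses ordinarily boost responses. Could uptake or presentation be used up? Only a small fraction of cells is transfected, and dendritic cells turn over within days to about a week, so the second dose meets ample capacity. A nonspecific effect would have to abolish disease in nearly nine of ten susceptible mice, and these mechanisms seem far too weak or brief. An irrelevant-antigen plasmid would test this formally, but I would expect it to protect little.

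I would conclude that the deletion construct is not itself diabetogenic over the observation period and strongly protects against diabetes induced by the full-length plasmid, most likely through a response to the remaining preproinsulin sequence. Protection does not require residues 12–21 in the vaccine. The cellular mechanism, durability and relevance to spontaneous diabetes remain open.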